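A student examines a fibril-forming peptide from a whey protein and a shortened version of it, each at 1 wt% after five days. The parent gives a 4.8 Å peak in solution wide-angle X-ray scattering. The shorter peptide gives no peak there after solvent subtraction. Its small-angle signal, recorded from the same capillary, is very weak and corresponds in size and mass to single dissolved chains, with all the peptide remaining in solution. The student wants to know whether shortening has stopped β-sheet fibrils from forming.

**Question 1. When would a missing 4.8 Å peak be misleading?**

It misleads when fibrils are present but packed in a way that gives no reflection at the strand spacing. Such samples still scatter strongly at small angles, and they may show a peak near 6 Å, possibly from closely stacked sheets. They need an infrared measurement under matching conditions before anyone declares their β-structure lost.

**Question 2. Which observation settles whether that applies here?**

The small-angle signal corresponds to single chains, and no material has settled out of the beam. Fibrils contain many molecules and would scatter far more strongly, however their sheets were arranged. There is therefore no fibril lattice whose geometry could be hiding the reflection.

**Question 3. What should the student conclude?**

The ordinary interpretation holds. The parent shows the expected β-strand spacing, while the shortened peptide lacks it because it has not assembled. The student can report that shortening prevents detectable β-sheet fibril formation at 1 wt% after five days, without investigating alternative sheet packing.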